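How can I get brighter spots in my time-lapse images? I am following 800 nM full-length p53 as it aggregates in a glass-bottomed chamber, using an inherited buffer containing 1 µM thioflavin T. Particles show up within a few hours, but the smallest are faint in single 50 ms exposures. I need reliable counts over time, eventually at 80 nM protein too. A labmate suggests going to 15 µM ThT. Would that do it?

Stay at 1 µM and improve the imaging first. Your dye is in the reaction while the particles assemble, and as little as 10 µM can inhibit dilute p53 aggregation. With 15 µM, you could get attractive pictures of a reaction that makes fewer aggregates. You do not need a molar excess, either, since 1 µM dye is usable even with 1 µM protein.

Collect about 50 of those 50 ms frames per field and average them. Apply a bandpass filter to find the spots. For each spot, add up (I − B)/B across its pixels, with I the pixel value and B the background.

Then verify the dye level at your lowest protein concentration that gives measurable aggregation. Run 0, 0.5, 1, 5 and 10 µM ThT side by side, and top them all up to 10 µM just before the final images. Otherwise, stronger staining could conceal inhibition. Settle on the smallest amount that works live and reproduces the counts, areas and intensities of the sample grown without dye. There is no established factor for correcting an inhibited run afterward.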